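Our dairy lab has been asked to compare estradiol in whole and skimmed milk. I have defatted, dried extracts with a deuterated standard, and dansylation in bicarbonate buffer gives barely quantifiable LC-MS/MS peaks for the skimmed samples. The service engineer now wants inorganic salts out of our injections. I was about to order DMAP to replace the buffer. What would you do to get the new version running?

Order quinuclidine instead. It should preserve your present yield, while DMAP is likely to leave you around 30% short, which your skimmed samples cannot afford. DMAP is poorer still with pyridine-3-sulfonyl chloride, yet works with the aryl fluoride MPDNP-F, so choose by reagent.

Dissolve quinuclidine free base in acetonitrile and add it to the residue with dansyl chloride, allowing enough to neutralize all the HCl produced. Heat for 15 minutes at 60 °C. Then adjust time and base concentration in replicate spiked milk extracts until the peak stops growing.

This advice rests on little data, so run equal amounts of estradiol through your buffer procedure too, desalting both sets identically. You want 100 × (product area with quinuclidine)/(product area with buffer) to be about 100%. Compare uncorrected areas, as the deuterated standard would mask a shortfall. If you need proof of full conversion, also measure remaining estradiol.

Rule out suppression by infusing the dansyl derivative post-column during a reaction blank injection. Finally, send the early base peak to waste and determine your quantification limit in milk.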